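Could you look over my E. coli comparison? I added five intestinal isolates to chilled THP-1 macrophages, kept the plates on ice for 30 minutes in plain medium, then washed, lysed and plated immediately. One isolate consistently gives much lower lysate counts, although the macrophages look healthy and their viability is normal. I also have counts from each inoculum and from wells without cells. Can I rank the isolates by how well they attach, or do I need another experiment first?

You can rank them with what you have. Low lysate counts become ambiguous when macrophages have engulfed bacteria and then sit in gentamicin. Bacteria that come back out alive are killed by the drug and look cleared, however healthy the culture seems. That is when you would plate supernatant as well as lysate after a short antibiotic-free period, checked for bacterial growth.

Your plates stayed on ice, which essentially prevents uptake, and there was no antibiotic incubation. That source of loss is absent.

Convert your colonies to counts per well. Subtract the corresponding count from wells without cells as an approximate correction for sticking to plastic, then divide by that isolate's measured inoculum and multiply by 100. Using the measured inoculum matters most, because equal optical densities need not contain equal numbers of live bacteria.

Confirm that cell numbers and washes were alike and that all five isolates tolerate your lysis solution. Then compare the percentages across independent days. If the low isolate stays low, report that it attaches less well under these cold conditions.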